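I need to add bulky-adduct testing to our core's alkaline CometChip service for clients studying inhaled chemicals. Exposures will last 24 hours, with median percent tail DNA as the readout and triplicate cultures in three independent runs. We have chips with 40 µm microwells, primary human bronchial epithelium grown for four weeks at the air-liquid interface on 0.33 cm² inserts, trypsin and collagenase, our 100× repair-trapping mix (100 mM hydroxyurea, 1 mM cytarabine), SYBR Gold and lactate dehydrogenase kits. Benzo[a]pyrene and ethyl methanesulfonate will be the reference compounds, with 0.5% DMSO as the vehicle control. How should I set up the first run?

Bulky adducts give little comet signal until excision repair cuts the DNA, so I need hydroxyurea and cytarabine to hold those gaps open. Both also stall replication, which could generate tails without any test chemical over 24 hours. Most cells in a four-week culture are out of cycle, but does that establish that they tolerate the mix? Resting cells still repair spontaneous damage, and those gaps could accumulate all day. That only makes the dose worth testing. What had to be found by trying it is that the usual 1 mM hydroxyurea and 10 µM cytarabine tend to raise background in differentiated bronchial cultures, leaving less room for a response. The reason is unsettled and the evidence limited, but quarter strength is a sensible starting point.

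My first run will therefore be a downward titration, with 1, 0.5, 0.25, 0.125 and 0 mM hydroxyurea in the basal medium and cytarabine at one-hundredth of each. I'll cross these with apical vehicle or 30 µM benzo[a]pyrene, using 25 µL on triplicate inserts for 24 hours, and include ethyl methanesulfonate to show that the chip works. I'll adopt the lowest pair giving a clear trap-dependent benzo[a]pyrene response, provided vehicle tail DNA stays near or below 20% and lactate dehydrogenase release is unchanged.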